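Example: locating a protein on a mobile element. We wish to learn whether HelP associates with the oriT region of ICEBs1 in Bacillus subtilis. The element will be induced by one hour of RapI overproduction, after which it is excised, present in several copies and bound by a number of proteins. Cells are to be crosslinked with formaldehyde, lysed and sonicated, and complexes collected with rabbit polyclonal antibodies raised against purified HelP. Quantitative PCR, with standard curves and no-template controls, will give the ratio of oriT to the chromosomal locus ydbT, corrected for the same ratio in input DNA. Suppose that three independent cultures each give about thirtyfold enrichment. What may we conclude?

I first ask what distinguishes oriT from ydbT apart from HelP binding. After induction there are more copies of oriT, but those copies are also in the input, so the correction removes that advantage. Primer efficiency differences are handled by the standard curves and the same normalisation.

What would not cancel is preferential recovery of the element for another reason. It is covered in proteins, so it might stick to the beads, or the polyclonal serum might recognise another bound protein. Could that give thirtyfold? I would take general stickiness seriously for an enrichment of a fewfold, but it is a poor explanation for one this large. Cross-reaction would need efficient recognition of a different protein concentrated on this same DNA, which is possible but much less likely than antibodies against purified HelP recovering HelP. An induced helP deletion strain would be the direct check.

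I would conclude that HelP associates with the oriT region in induced cells. Because formaldehyde also captures protein complexes, and only one site on the element was measured, I would not claim that it binds the DNA directly or prefers oriT to the rest of ICEBs1.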